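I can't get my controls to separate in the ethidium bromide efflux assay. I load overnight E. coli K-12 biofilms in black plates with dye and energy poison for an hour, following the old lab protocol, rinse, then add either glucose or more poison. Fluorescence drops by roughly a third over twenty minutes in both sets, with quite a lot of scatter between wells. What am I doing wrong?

My best bet is that dye washout and loss of loose biofilm are swamping the efflux signal, since both sets fall equally and the wells scatter. Rinse gently twice, keep ethidium at the loading concentration throughout, and turn off shaking. Let the baseline settle, then add glucose to about 0.4% in a small volume. Bottom reading at several positions in clear-bottomed plates helps, as does normalising each well to its own baseline.

Next, the poison may not be working, leaving both sets pumping. Make fresh stock, load in carbon-free buffer, and keep poison in the negative controls during rinsing. If it's CCCP, 50 to 100 µM is usual. If it's sodium azide, preservative doses may be far too low, as Salmonella biofilms in dilute broth can need several percent for two hours. E. coli in buffer may differ, so titrate dose (0.5 to 10% w/v) and time against an ATP assay, with a matched salt control. Azide is highly toxic, so weigh it in a fume hood and keep it away from acid. Conversely, residual poison can stop the glucose wells recovering, which calls for a lower loading dose or an extra rinse.

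To tell these apart, run one plate with glucose, poison and buffer alone, alongside fixed biofilms and cell-free wells. A similar fall in fixed biofilms points to washout, detachment or bleaching. If fixed wells hold steady while poisoned ones fall, suspect incomplete poisoning. Crystal violet afterwards will reveal uneven biomass.

If they still overlap, get the assay working on washed planktonic cells at an OD600 of about 0.4, comparing your strain with an acrB or tolC mutant, then return to biofilms.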